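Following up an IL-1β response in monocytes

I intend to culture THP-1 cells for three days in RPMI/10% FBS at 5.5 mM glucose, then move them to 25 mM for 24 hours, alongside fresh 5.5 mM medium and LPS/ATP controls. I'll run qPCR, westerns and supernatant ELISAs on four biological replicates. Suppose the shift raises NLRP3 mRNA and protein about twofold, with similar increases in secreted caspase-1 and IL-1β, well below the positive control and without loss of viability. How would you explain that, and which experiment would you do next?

Your shift adds about 20 mOsm/kg along with the glucose, so osmotic stress deserves a thought. That is only about a 7% rise, though, and hypertonic activation of NLRP3 generally involves increases several times larger. Cells readily regulate their volume over this range, so I wouldn't expect it to explain most of your response.

I also considered whether secreted caspase-1 and IL-1β simply reflect leakage or extra cells. Preserved viability argues against substantial lysis, fresh 5.5 mM medium controls for refeeding, and a twofold difference in cell number within 24 hours is implausible at ordinary densities. Neither would readily explain increased NLRP3 expression after normalisation.

I would read this as modest glucose-driven priming and activation of the NLRP3 inflammasome. Increased glucose metabolism plausibly raises reactive oxygen species, NF-κB activity and TXNIP, increasing NLRP3 expression and caspase-1 processing of IL-1β. A response well below LPS/ATP fits a mild metabolic stimulus, although parallel increases do not yet show that secretion depends on NLRP3.

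I would therefore repeat the shift with NLRP3 knockdown or knockout and matched control cells, supported by MCC950 versus vehicle. Measure IL-1β by ELISA and blot concentrated supernatants for cleaved IL-1β p17 and caspase-1 p20, since ELISAs may also detect precursors. Include 5.5 mM glucose plus 19.5 mM mannitol, which I expect to stay near baseline. The likeliest result is that removing or inhibiting NLRP3 largely abolishes the extra secretion, after which TXNIP knockdown would be a sensible upstream test.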